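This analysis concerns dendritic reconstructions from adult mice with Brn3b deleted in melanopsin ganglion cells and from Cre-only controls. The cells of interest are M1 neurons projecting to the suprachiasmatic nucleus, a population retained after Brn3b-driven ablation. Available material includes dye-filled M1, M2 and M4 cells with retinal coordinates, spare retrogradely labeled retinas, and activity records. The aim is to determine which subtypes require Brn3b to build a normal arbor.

Ablation data reduce a continuous expression level to survival or death, so retained cells may still express and require Brn3b. These M1 cells will therefore be analyzed as a potentially affected group.

Expression will be quantified first, as mean fluorescent in situ signal minus background for each labeled control cell, with knockout retinas establishing specificity. Provided transcript is detected, the primary hypothesis is that arbors become smaller and simpler in all three subtypes. Control M1 values will not be treated as a lower bound, although M1 ranks last in expression.

Field diameter, total dendritic length and branch number will be compared by genotype, with mouse as a random effect. Dorsal and ventral cells will be compared separately, because ventral M1 cells tend to express more Brn3b and should change more. Stratification and markers will determine identity, and cell counts will address loss.

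Activity records will be tested for lower periodogram peaks and more variable onsets. Since prior evidence is limited, pilot reconstructions will set the expected magnitude. Effects will be attributed to deletion across melanopsin cells as a whole.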